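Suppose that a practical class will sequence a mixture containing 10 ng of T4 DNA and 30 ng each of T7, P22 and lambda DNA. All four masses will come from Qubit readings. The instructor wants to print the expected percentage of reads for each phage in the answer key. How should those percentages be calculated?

A genome's read count follows the amount added and how efficiently that DNA becomes library. Let m be its Qubit mass, and let k be its read yield per Qubit nanogram relative to ordinary DNA. Since all genomes divide one total, each share is k × m divided by the sum of k × m.

Copying the recipe assumes that every k is 1. With single-stranded ligation, this holds for ordinary genomes, but glucosylated, hydroxymethylated T4 reaches roughly two to three and a half times its nominal share. The class should nevertheless use ligation, as multiple displacement amplification drives T4's share toward zero.

If the excess comes from Qubit under-reading, which is likely though unconfirmed, absorbance offers an estimate of k. RNase-treat and clean T4 and lambda, then divide T4's NanoDrop-to-Qubit ratio by lambda's to cancel the ordinary offset between instruments.

Supposing ratios of 3.6 and 1.2, k is 3. The weighted total is 30 + 90 = 120, giving every phage 30/120, or 25%.

Allowing for a possible twofold error in that estimate, print "T4 roughly a quarter, with the remainder split evenly."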